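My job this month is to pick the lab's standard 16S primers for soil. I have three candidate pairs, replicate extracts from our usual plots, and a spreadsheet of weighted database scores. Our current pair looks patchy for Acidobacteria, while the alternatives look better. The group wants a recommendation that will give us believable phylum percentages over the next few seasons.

Patchy on paper could still mean too many Acidobacteria reads, because share depends on how well everything else in the tube amplifies. So I'll sequence identical extracts with all three pairs and assay them by qPCR for Acidobacteria, other abundant phyla and all bacteria. My yardstick is sequencing share over qPCR share, the latter being group copies over bacterial copies. Anything beyond replicate noise counts, whether above one or below. The spreadsheet also needs ordinary mismatch counts, which may mirror sequencing more faithfully. With so little evidence behind that, and qPCR's own biases, I'll take decisive disagreements to a mock community.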